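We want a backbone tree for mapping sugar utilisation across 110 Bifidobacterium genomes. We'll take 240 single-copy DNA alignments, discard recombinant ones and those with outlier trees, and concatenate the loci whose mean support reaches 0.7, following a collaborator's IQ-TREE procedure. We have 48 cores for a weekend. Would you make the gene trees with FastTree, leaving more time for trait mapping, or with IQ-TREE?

Recombination is the usual worry with a bacterial backbone, but you already screen for it. I'm more interested in the fact that one option takes a decision rule made for one estimator and applies it to another. Scores can have similar names and identical ranges while one sits consistently higher, and the rule then changes in severity with no error message to tell you.

Your rule is 0.7, and the estimators are IQ-TREE's SH-aLRT and FastTree's SH-like support. Within a bacterial genus, expect FastTree's means to be much higher. The reason is probably its fixed, less well fitting model, though the treatment of identical sequences and near-zero branches may contribute. Where IQ-TREE would reject around half your loci, FastTree may reject fewer than a tenth. You would map traits onto an essentially unfiltered tree while describing it as built from strongly supported genes. That tree wouldn't necessarily be less accurate, but your account of it would be wrong.

Choose IQ-TREE, because keeping the cutoff while moving to FastTree nearly switches the filter off. Give each core one locus and run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. The analysis should take roughly five times longer, which ought to fit within your weekend. Average over every internal branch, including those with zero support, divide by 100, and check how many loci reach 0.7. Then infer the backbone from those loci in IQ-TREE, with model selection and several independent searches.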